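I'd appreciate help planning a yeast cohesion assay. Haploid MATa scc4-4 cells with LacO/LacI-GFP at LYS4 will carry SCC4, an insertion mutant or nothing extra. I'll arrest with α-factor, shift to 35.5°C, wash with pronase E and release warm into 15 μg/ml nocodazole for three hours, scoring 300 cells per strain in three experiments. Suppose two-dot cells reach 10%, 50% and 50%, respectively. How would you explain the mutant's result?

A single GFP dot can mean either cohesed sisters or an unreplicated locus, so it is natural to ask whether all three strains get through S phase after the warm release. Here that cannot explain the mutant's result. A haploid cell needs to replicate LYS4 to show two dots, so cells stuck in G1 would lower the score, and your mutant scores high. Poor replication could flatter the SCC4 strain, but it would have to affect the rescued cells far more than the defective ones, which is implausible. Three hours is ample for reaching G2/M, and nocodazole holds all three strains before anaphase.

The insertion mutant therefore fails to complement scc4-4. Its 50% separation matches the strain with nothing extra, whereas wild-type SCC4 brings separation down to 10%. With 300 cells in each of three experiments, that gap is far beyond counting error. At 35.5°C the insertion allele supplies no detectable cohesion function, most likely because Scc2–Scc4 cannot load enough cohesin to hold the sisters together as they replicate.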